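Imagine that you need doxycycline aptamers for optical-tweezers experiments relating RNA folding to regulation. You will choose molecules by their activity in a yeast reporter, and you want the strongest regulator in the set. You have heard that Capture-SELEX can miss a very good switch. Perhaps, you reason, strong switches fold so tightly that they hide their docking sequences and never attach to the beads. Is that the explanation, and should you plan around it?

Part of that reasoning is solid. There is a doxycycline library in which capture gives plenty of roughly threefold yeast switches, while a roughly sevenfold one stays rare and is found in a late column pool. That aptamer does hybridise poorly to the capture oligonucleotide, and its docking sequence does lie in a hairpin.

The hairpin probably hinders docking, and poor docking is the likeliest cause of the rarity. But the molecule also enriches weakly on the column, and low starting numbers or competition may play a part. As for strong switches generally hiding their docking sequences, one aptamer cannot establish that.

You should still plan for a miss, because your tweezers can only examine what your selection delivers. Begin with capture, which finds switches far more often, and screen any late column pools on hand. Then take a known aptamer with your docking sequence paired in its fold, and an RNA that captures well. Label them, apply equal amounts to separate bead portions, and compare retention.

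If the folded one does much worse, a column is worth trying, though it has no demonstrated advantage over equal effort on capture. Run ten column rounds beside seven capture rounds, starting the column with 1.2×10^16 molecules. Each time, pre-clear on blank resin, wash with 12 to 18 column volumes, and elute with 500 µM doxycycline, using 50 µM in the tenth round. In three later rounds, counter-select with 500 µM kanamycin A before elution.

Presort for expression without drug, and assay about 100 clones each from column rounds 6, 8 and 10 and capture rounds 5 and 7. Look at single clones, however dull the pool average seems. You can then vary the winner's closing stem to tune it.

So add the column if the folded control loads poorly, stay with capture if it does not, and choose your tweezers molecules by their measured regulation.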